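Picture memory tests are meant to measure how well people distinguish a studied image from a near copy. Calling the copy "new" earns credit, yet people also say "new" when the original never comes to mind. A category that is harder to recall can therefore seem better discriminated. Any score with two routes to a high value can flatter the group that takes the unintended one.

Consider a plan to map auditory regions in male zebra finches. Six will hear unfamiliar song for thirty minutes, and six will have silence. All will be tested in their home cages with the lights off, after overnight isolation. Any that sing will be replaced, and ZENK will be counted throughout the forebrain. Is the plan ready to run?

These subjects are free to react, and a readout that registers reactions will add them to the effect being sought. ZENK corresponds to the "new" answer, hearing to true discrimination, and movement to failed recall. Song can make half or more of zebra finches hop in total darkness, and hopping induces ZENK around the anterior song nuclei and lateral to HVC and RA. The plan would label that tissue auditory.

It is not ready until measured stillness governs inclusion and sample size. Record infrared video, and have a blinded scorer count hops, steps and wing movements from an hour before the session to its end. Before viewing sections, fix a cutoff from resting controls and apply it to both groups. Allow twelve or more playback birds to retain six, refining this rough figure in a pilot. Report exclusions, process movers separately, and draw the auditory map from awake, silent, still birds.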